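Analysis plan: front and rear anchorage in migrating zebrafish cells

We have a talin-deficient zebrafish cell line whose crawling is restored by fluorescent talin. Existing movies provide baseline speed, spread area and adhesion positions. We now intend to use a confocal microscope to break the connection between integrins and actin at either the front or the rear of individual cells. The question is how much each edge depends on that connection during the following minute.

We will express talin as two chains joined by AsLOV2 V416L and Zdk2. This pair bears talin-scale loads for minutes in darkness, and V416L slows reconnection between pulses. PhoCl inserts may fail to release promptly despite tension and far brighter light.

One edge will receive repeated 458 nm pulses, initially near 3 mW/cm², with imaging at 514 and 561 nm. The outcome is local area at one minute divided by baseline, compared with identically illuminated light-insensitive controls. Because evidence covers only two proteins, we will first verify dark rescue and light-induced chain separation.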